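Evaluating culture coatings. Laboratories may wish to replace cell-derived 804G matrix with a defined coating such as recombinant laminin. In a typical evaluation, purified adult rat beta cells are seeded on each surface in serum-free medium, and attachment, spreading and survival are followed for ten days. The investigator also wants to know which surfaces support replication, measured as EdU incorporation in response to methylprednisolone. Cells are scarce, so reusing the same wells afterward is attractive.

The replication test needs its own wells, dosed from the beginning. Even on 804G, beta cells can become unresponsive to glucocorticoids within six days of seeding, with no warning from viability stains. A challenge that follows ten days of observation may therefore make every coating seem unsuitable.

On day 1, take baseline counts and add vehicle or 0.1–1 µM methylprednisolone on each surface, including an 804G reference. Slow spreading is no reason to wait beyond day 3. Replenish medium and steroid at three-day intervals, label with 10 µM EdU on days 9–12, and compare final live counts in parallel wells with both baseline and vehicle. Sustained early treatment continues to recruit cells for about two weeks, so it can run alongside the survival observations.

Evidence for this window is narrow, and another coating might shift it. To find out, compare early and delayed starts on that coating within one preparation, using equal exposure and labeling periods and controls of the same age. A surface should never be rejected solely because a late challenge failed.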